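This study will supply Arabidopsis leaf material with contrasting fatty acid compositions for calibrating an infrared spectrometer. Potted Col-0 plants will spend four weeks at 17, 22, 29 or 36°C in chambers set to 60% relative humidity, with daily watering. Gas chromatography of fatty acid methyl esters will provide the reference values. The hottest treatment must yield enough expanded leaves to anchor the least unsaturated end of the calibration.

Before sowing, we will change the 36°C setting to at least 80% relative humidity. At 60%, plants are likely to stall or die, probably because water leaves the shoots faster than roots can replace it, even from wet soil. Humid air permits about a month of vegetative growth at this temperature.

A logger at rosette height will verify humidity while the chamber is hot. Because the threshold rests on limited experience, a pilot tray must show continued leaf production first. Cooler chambers will be adjusted toward the same vapor pressure deficit, about 1.2 kPa.

Seedlings will establish for seven days at 17°C, and expanded leaves will be collected 25–30 days after transfer. For each sample, we will calculate the double bond index as Σ(mol% × number of double bonds)/100, expecting a range from roughly 2.4 at 17°C to 1.5 at 36°C.

Only plants that kept making leaves will enter the calibration. If the hottest group stalls, we will compare humidities at 36°C before narrowing the temperature range.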